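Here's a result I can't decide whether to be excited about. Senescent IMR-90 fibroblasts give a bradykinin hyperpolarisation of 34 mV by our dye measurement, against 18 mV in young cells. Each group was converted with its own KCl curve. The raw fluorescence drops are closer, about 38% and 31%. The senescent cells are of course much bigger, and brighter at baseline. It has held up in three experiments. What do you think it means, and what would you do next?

I'd hold the excitement, because most of the gap comes from calibration. The raw responses differ 1.2-fold and the converted ones 1.9-fold. If senescent membranes are less potassium-selective, they depolarise less than Nernst predicts, which can inflate their millivolts twofold. Alternatively, extra bound dye and lipofuscin could dilute their signal, making the correction legitimate. Repeats would reproduce either effect.

1. Overlay the KCl curves after subtracting unstained-cell background, and check whether you are extrapolating below them. Fit ln(F/F0) against ln(K) above 10 mM. Blue FLIPR dye should give a slope around 0.6 to 0.7, though optics and temperature may shift it. Your numbers imply about 0.5 for young cells and a suspiciously low 0.36 for senescent ones.
2. Recalibrate both groups with gramicidin in sodium/NMDG mixtures. If the slopes converge, the KCl conversion was responsible.
3. Before quoting millivolts, current-clamp about ten cells per group, ideally by perforated patch, including quiescent young controls.

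If the gap survives, see whether senescent cells simply start more depolarised, then compare calcium responses and test potassium channel involvement with TRAM-34 and paxilline.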